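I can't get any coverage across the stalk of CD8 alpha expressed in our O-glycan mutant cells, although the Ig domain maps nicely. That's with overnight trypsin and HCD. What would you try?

I'd change the protease first. The stalk is rich in proline and O-glycosylation sites, with few bonds that trypsin cuts well, so it probably emerges as a long, heterogeneous glycopeptide. Most O-glycan mutants shorten the sugars but leave the sites occupied.

Reduce, alkylate and desialylate, then use an O-glycoprotease followed by trypsin. For Tn cells, such as COSMC or C1GALT1 knockouts, SmE is my first choice. IMPa also accepts Tn but struggles with adjacent glycosites, while OpeRATOR only makes sense if your cells still make core 1. Without these, try a short proteinase K or elastase time course.

The search may also be hiding it. Look in your existing run for unassigned spectra with a strong m/z 204 ion, and re-search against CD8 alpha alone in O-Pair or Byonic, allowing semi-specific cleavage and six or more glycans per peptide. Hits mean the settings were at least partly responsible. For the new digests, allow cleavage before Ser and Thr.

HCD can give you coverage, but add EThcD triggered by 204 to place the sugars. Start the gradient at 1 to 2% acetonitrile and keep the desalting flow-through, because short glycopeptides can pass straight through C18 and may need graphitised carbon.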